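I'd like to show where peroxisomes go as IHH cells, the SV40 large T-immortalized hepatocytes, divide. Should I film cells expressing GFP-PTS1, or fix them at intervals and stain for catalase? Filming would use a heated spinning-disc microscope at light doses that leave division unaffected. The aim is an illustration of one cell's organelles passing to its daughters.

Phototoxicity would be most people's concern, but your light dose takes care of it. Both options, however, reveal an organelle through something it must import, and such labels fail in cells missing the relevant receptor. IHH lacks PEX7, which leaves PTS2 proteins cytosolic and makes the line deficient in plasmalogens and α-oxidation. A PTS2 reporter would give you only a diffuse glow.

Your reporter carries PTS1, which needs no PEX7, and that route works in IHH. Both of your labels will therefore mark peroxisomes, and you can choose on ordinary grounds.

Film the GFP-PTS1 cells, since fixed samples can't follow one cell through division. Pick moderately bright cells and collect z-stacks until the daughters separate.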